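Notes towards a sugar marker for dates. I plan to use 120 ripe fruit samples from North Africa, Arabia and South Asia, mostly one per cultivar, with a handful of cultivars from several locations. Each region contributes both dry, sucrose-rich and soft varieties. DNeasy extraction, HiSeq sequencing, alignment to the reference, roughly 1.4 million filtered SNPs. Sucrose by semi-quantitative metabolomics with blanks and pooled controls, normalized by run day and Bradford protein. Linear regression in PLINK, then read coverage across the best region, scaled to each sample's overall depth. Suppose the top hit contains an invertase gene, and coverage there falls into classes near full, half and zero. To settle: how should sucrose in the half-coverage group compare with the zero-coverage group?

Coverage measures how much DNA maps to the region, so full, half and zero most naturally mean two, one and no copies of a deletable segment. Fruit flesh is maternal tissue, so its DNA and its sugar belong to the same genotype, provided the seed is excluded. A highly divergent allele that fails to align could imitate a deletion, while reads from related invertases could partly hide one. However, without a real allelic difference, depth should scatter around one value instead of forming three classes. Breakpoint reads would distinguish deletion from divergence, although either could serve as a marker.

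The sucrose signal reflects what remains after import and hydrolysis. Protein normalization and semi-quantitative detection could distort the size of a difference, but are unlikely to reverse the large contrast between sucrose-rich and invert-sugar dates. Ancestry is also unlikely to create that contrast, since every region supplies both types. If geography alone were responsible, the association would disappear within regions.

The more important question is whether half the gene dose leaves half the sucrose. Invertase is a catalyst, its reaction is effectively irreversible, and it has weeks of ripening in which to act. As a rough illustration, if two copies hydrolyse 99% of the sucrose with first-order kinetics, one copy still hydrolyses 90%. An intermediate level would require the enzyme to be distinctly limiting, which fits poorly with the near-complete inversion typical of soft dates. An additive PLINK model can detect a recessive locus, so a strong hit would not establish equal steps between classes.

The half-coverage group should therefore have much less sucrose than the zero-coverage group, probably lying close to the full-coverage group. High sucrose should behave as a largely recessive trait, with zero coverage marking sucrose-rich fruit and half coverage marking mostly low-sucrose carriers. Comparing the three classes separately will show how complete that dominance is.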